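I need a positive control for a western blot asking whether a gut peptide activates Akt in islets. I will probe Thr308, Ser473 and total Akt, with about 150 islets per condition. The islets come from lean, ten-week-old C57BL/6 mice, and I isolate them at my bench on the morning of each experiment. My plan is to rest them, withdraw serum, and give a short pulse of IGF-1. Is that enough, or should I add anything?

Your plan is appropriate. Ligand alone often disappoints in shipped human donor islets, where chronic mTOR/S6K1 feedback on IRS proteins can uncouple the receptor from Akt. There, 90 minutes of IGF-1 with the sensitizer MSDC-0160 may recover the signal. Yours are freshly isolated from lean young mice, with no transport or prolonged culture, so use IGF-1 by itself.

Once the islets have rested, hold them without serum for about two hours at around 5 mM glucose. Give matched groups vehicle, your peptide, or 100 ng/mL IGF-1 for about 10 minutes at 37°C. Include peptide plus IGF-1 if you also want to detect enhancement. Rinse in ice-cold buffer and lyse with phosphatase and protease inhibitors.

Calculate phospho-Akt over total Akt at each residue and express it as a multiple of vehicle from the same isolation. Count independent isolations as your replicates.

Reports of islet responsiveness and its rescue differ among groups, so confirm in your first few preparations that IGF-1 raises both bands. A repeatable rise is all your control needs.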